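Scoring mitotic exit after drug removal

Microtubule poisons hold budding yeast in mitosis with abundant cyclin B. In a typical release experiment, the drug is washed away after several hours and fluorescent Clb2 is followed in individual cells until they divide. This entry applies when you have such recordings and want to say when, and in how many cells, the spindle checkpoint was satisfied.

Judge each cell by whether Mad2 is still localized when Clb2 begins to disappear. Cells often activate APC/C despite continuing checkpoint signalling, even with the drug gone. After a long nocodazole arrest, allow for this slippage in half or more of those that destroy all their Clb2. Models suggest that partial reattachment makes escape easier by thinning the inhibitory signal.

1. Describe any Clb2-only result as "onset of Clb2 degradation (APC/C activation)". Add that attachment is unknown and slippage may predominate, because neither waiting nor dividing demonstrates recovery.
2. Acquire Clb2-mCherry alongside Mad2-GFP from G1 onward. Roughly eleven Mad2 sections at 0.3 µm intervals will cover the nucleus.
3. Find the beginning of lasting decline in the background-corrected Clb2 mean for mother plus bud. Smooth first so that noise is not taken for onset.
4. Keep separate categories for cells that remain arrested and cells that lose less than half in 90 minutes, as pooling would blur different outcomes.
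5. Turn Mad2 foci into an objective index by deconvolving, maximum-projecting, filtering with a Laplacian of Gaussian, and keeping the highest value per cell.
6. Multiply the largest G1 index by 1.1, since G1 shows the signal without checkpoint activity. At Clb2 onset, assign cells above this cutoff to slippage and those below to satisfaction. Shift the cutoff slightly to test robustness.
7. Measure focus brightness as a 5×5 pixel sum on undeconvolved average projections, which preserve intensity better. Anticipate brighter foci in earlier escapes.
8. Track a fluorescent chromosome through division, because Mad2 is indirect evidence. For error frequency p and 16 equivalent, independent chromosomes, 1 − (1 − p)^16 of haploid cells have some error. A match supports the scoring at the population level only.

Determine the proportions under your own conditions. The rough figure given here reflects one protocol, does not apply to unperturbed mitosis, and is unestablished in mammalian cells.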